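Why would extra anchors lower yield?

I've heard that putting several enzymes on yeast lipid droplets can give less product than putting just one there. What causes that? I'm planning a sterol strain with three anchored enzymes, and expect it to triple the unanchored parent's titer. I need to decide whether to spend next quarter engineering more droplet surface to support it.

Your comparison lacks a single-fusion strain, so it can't reveal any penalty. Co-anchoring can more than halve prodeoxyviolacein yield relative to the best single fusion. Co-anchored reporters each become less abundant, and enzymes probably do too. Surface competition is the likely cause, but overloaded membrane insertion or trafficking is possible. Labs' results differ, and sterol combinations can tie or narrowly win.

Postpone the droplet engineering. Screen single fusions, starting with the last enzyme, then run the best beside your triple and parent in matched triplicates. Keep three anchors only if they win.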